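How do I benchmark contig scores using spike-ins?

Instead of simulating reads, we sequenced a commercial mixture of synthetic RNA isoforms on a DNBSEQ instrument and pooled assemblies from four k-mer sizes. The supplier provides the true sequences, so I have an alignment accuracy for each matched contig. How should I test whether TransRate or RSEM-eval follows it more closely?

Best answer: Run the Spearman comparison twice, first on all matched contigs and then excluding those that either tool puts at the bottom (start with TransRate's minimum or an impact score at or below zero). Pooled assemblies contain accurate but redundant contigs that surrender their reads to better copies. Their bottom scores can decide which tool wins a single overall comparison. Check read counts and containment to confirm this. Publish both results with paired bootstrap intervals for the differences, since filtering selects on the scores themselves, and declare a winner only if they agree.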